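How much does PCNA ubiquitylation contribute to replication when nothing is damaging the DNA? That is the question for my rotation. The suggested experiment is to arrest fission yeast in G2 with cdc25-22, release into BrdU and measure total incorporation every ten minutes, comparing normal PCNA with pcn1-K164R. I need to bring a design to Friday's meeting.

A quick two-strain plot would exaggerate the contribution. K164R slows bulk incorporation, possibly because the altered clamp works less well, but removing the ubiquitin ligase Rad18 leaves that rate intact. What Rad18 loss does cause is subtler: lagging late regions, less loaded PCNA and more single-stranded gaps.

Not every lab gets the same result, so I'll test it with independent cultures of wild type, K164R, rad18Δ and the double mutant, all carrying cdc25-22. I'll measure the start of each curve separately from its rise. A defect counts towards Rad18-dependent PCNA ubiquitylation only as far as both single mutants share it, and only if combining them is no worse than K164R.

Should K164R and the double both trail rad18Δ by a similar amount, I'll list that gap as unexplained. Should all three be equally impaired, with room to detect worse, K164R will serve for this assay. If nothing differs, I'll sequence the BrdU samples to examine regional timing.

On Friday I'll propose four strains, with the conclusion resting on rad18Δ.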